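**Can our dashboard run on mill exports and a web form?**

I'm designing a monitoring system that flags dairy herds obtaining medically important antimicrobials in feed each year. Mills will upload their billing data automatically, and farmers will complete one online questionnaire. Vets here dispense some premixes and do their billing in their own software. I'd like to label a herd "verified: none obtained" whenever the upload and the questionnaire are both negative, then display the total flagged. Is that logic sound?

No, two negatives don't earn that label. An automatic export is still a set of mill invoices, so it omits premixes that vets sell directly. One-off interviews can miss the very same herds, and nobody has established why. That is known from dairy herds in Québec. Your web form and supply rules may behave differently, so check them against the vets' records.

Add an input for prescriptions and premix sales from every practice attending each herd. Allow manual entry for handwritten prescriptions, and import older ones that are still valid.

Have the system resolve each prescription to a mill delivery, a vet sale or no purchase, checking vet sales before marking anything unfilled. Match in reverse too, retaining deliveries with no valid prescription. Flag a herd when any source shows a purchase or reported use, and display unfilled prescriptions separately. Keep ionophores out of this comparison, since pooling masks the gap.

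If extra buyers appear, add them and make that input permanent. Until you have the veterinary data, drop "verified" and display the total as "at least".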